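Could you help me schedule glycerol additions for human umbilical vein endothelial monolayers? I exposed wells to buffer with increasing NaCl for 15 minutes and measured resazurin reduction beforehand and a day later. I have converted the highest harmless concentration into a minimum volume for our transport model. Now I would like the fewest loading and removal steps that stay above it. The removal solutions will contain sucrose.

Data like yours arise when a solute draws water out of cells, and the next day's signal records both shrinkage injury and anything else that solution did. Sucrose can harm endothelial monolayers more than nominally equal NaCl, so your model's boundary may be too permissive. Settle it before optimizing.

Repeat the assay with both solutes on each plate, in the same buffer, at 500 to 4000 mOsm/kg in increments of 500. Verify them by osmometry, because concentrated sucrose exceeds its ideal value. Divide each well's after-to-before ratio by that of equally washed isotonic wells, and overlay the curves. Reports from different labs conflict, so this is also your check on whether the effect applies to you.

Select an osmolality below any appreciable decline in either curve, and divide isotonic osmolality by it. If that were 1200, with isotonic at 300, the model should retain 25% of osmotically active volume. Then make each step as large as that boundary and separately measured swelling and toxicity limits allow, and test the finished schedule on cells.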